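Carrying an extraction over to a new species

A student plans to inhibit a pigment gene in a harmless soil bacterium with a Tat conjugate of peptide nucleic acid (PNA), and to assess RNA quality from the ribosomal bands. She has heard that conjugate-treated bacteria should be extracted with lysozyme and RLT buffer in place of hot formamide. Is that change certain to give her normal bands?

It is not certain in her species, although it is the right starting point. In dilute Salmonella exposed to 10 μM Tat-PNA, hot formamide yields shifted 23S and 16S bands, whereas lysozyme and RLT with the same columns yield normal ones. Untreated cells extract well with formamide, so they give no warning. Whether the shift and its remedy carry over to a soil organism is unsettled.

She should stabilize the cells in RNAprotect, pellet them, and incubate them for 5 minutes at room temperature in TE, pH 8.0, containing 0.5 mg/ml lysozyme. She then adds 3.5 volumes of RLT, brings ethanol to 60%, and purifies on miRNeasy columns. Both lysozyme and RLT belong in the procedure, because the benefit has not been traced to either alone.

To settle the matter for her organism, she divides one culture treated at the working dose and one untreated culture between the two extractions, and runs the four samples on a single denaturing gel. Aligned bands allow her to keep formamide. If the shift appears only with formamide, she adopts lysozyme and RLT for the pigment experiments.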